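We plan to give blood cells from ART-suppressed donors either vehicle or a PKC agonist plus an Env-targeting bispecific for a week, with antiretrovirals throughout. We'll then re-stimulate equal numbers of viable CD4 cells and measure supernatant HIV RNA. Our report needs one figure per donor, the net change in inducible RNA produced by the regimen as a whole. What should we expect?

Your cells are stimulated once before the stimulation you measure, so I first asked where any lingering effect would be counted. A preparatory step hides a benefit when the reference group receives it too and is pushed in the same direction. PKC agonists alone can lower the second response in some donors, which may conceal a bispecific's contribution against an agonist-treated control.

But you want the whole regimen's effect, and your reference receives only vehicle. Any fall caused by the agonist properly belongs in your figure. Dividing the credit between the ingredients would leave the total unchanged.

Expect variation between donors, with RNA probably lower in some and little changed in others. Run the two arms in replicate as planned, calculate 100 × (1 − regimen/vehicle) from the medians, and report it as the combination's percentage reduction in inducible RNA.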